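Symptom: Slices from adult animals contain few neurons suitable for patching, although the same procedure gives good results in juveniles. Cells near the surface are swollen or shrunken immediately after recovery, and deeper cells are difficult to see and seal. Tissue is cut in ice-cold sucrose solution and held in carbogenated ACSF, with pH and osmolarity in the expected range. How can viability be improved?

Switch to NMDG protective recovery, because adult neurons are especially vulnerable to sodium entry and swelling just after cutting.

Perfuse the deeply anaesthetised animal transcardially with cold, carbogenated NMDG-HEPES solution (92 mM NMDG, 0.5 mM calcium, 10 mM magnesium, pH 7.3 to 7.4 with HCl, 300 to 310 mOsm), and cut in the same solution. Recover slices in it at 32 to 34 °C for 10 to 12 minutes, timing this carefully. Then hold them for an hour at room temperature in HEPES ACSF with fresh ascorbate and pyruvate. Ting and colleagues (2018) give full recipes and a gradual sodium reintroduction that improves sealing.

If surface damage persists, minimise vertical blade vibration and advance a new blade at about 0.05 mm/s. Cutting at 250 µm improves visibility, and cells 30 to 60 µm deep are usually the best targets.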